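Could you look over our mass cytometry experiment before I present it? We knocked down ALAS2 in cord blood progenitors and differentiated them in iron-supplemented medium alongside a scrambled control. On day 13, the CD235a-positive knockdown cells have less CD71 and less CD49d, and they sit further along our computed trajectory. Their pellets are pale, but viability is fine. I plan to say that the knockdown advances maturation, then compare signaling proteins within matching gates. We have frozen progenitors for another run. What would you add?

Hold that conclusion until you have seen the cells. Heme-deficient, iron-loaded erythroblasts can lose both markers while remaining immature. One disturbance may shift both, so CD49d does not independently confirm CD71, and a trajectory built on them inherits their bias.

1. Give priority to May-Grünwald-Giemsa cytospins. On coded slides, count proerythroblasts and basophilic, polychromatic and orthochromatic forms. Judge by nuclear condensation and cell size, because low heme changes cytoplasmic color. Let these proportions set the direction.
2. Check iron loading with Prussian blue and a labile iron probe.
3. Differentiate a knockdown arm with 1 mM 5-aminolevulinic acid, which bypasses ALAS2, and restage it. More heme, more mature forms and fewer ring sideroblasts would support a maturation defect caused by heme shortage.
4. For signaling, replace the matching gates with an earlier control harvest that looks no more mature than the knockdown. Differences that persist are unlikely to reflect delay alone.

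Evidence for this reversal is narrow, so your slides must decide whether it applies. Present both readouts if they disagree.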